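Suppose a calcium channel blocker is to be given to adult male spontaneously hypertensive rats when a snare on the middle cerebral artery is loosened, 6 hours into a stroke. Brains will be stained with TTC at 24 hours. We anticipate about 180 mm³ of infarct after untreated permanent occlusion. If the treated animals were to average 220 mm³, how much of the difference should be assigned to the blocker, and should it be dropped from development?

A quick subtraction would charge the blocker with 40 mm³ of damage, and could get even the sign wrong.

Each treated rat undergoes occlusion, reopening and dosing. Write T for the treated mean, P for the permanent mean, and V for vehicle rats reopened at 6 hours. Then:

T − P = (V − P) + (T − V).

The first bracket belongs to reopening, and only the second belongs to the blocker. The quick answer assumes that the first is zero, as it roughly is for release at 2 to 4 hours. At 6 hours, V can reach about 1.5 × P. Assuming that factor here, V = 270, so 40 = 90 + (−50), and the blocker would be reducing the infarct by 50 mm³.

The factor is not consistent across labs, so V must be measured. Randomize rats to all three conditions, with sham release for P, verify reflow, and measure blind. Even a positive V − P needs follow-up at 7 days or later before it means extra tissue lost.

Keep the blocker in development until T − V is known, and decide on that difference.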